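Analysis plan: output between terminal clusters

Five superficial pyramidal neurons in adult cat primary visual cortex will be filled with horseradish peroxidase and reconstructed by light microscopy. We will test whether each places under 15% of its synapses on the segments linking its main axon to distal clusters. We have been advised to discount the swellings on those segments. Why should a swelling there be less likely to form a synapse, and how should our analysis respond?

The shortfall arises because many of those swellings are bulges that contain mitochondria and lack vesicles. Why such bulges occur on linking segments is unsettled. Their effect is clear: with very small swellings included, roughly half the linking count is synaptic, against nearly all of the cluster count. Conventional light microscopy cannot resolve which swellings bear a synapse.

We will therefore record cluster boutons (B) and linking swellings (S) separately at 100×, with no lower size cutoff. For each neuron, the linking share will be fS/(B + fS), evaluated for f from 0.4 to 1. A neuron that stays above or below 15% throughout will be reported with its range and needs no further work.

Any neuron whose range spans 15% will have samples of both compartments re-sectioned at 60 nm for serial electron microscopy. Mapped swellings will be scored for vesicles and a postsynaptic density, and tabulated by size, cell and myelination. We expect f near one half, and will decide that neuron's result from its measured value.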